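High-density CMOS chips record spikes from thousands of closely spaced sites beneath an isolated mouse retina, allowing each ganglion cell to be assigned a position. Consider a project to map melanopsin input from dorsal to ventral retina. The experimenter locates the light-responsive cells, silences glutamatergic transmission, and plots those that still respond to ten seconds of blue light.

Such a map could omit two thirds of the candidates, because weak melanopsin currents probably need synaptic drive to affect spiking. Before adding drugs, interleave cone-matched 10 s steps of high and low melanopsin excitation, both saturating rods. Select cells firing more late in or after the high step (p < 0.0025) without a similar gain at onset. Plot cells passing either this test or blockade as putative melanopsin cells, since the two sets barely overlap. Findings differ among laboratories, so verify the procedure locally with melanopsin-knockout retinas.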